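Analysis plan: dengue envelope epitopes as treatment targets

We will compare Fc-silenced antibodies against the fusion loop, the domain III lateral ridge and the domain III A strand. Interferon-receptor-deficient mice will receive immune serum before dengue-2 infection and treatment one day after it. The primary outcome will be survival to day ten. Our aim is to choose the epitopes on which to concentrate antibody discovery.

Survival will be analysed separately under mouse and human serum. Some Fc-silenced antibodies fail against one mouse serum in this system despite protecting against a human serum, so a single challenge could wrongly eliminate an entire epitope class.

Beforehand, we will locate K562 enhancement peaks for the mouse serum and three human sera, sharing one heterologous serotype where possible. Antibodies will be tested at 1,000 ng/mL at each peak and threefold either side, with strong and nonbinding references. Infection below approximately 50% of serum alone, in any condition where the nonbinding reference fails, will qualify an antibody for mouse confirmation. Antibodies failing everywhere while the strong reference passes will be deprioritized. Rankings will use both suppression and neutralization.

Each treatment will be compared with nonbinding antibody under the same serum, and nonimmune-serum groups will verify enhancement. Because equal severity cannot be assumed, differences between sera will not be attributed to species.

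Epitopes yielding protection under both sera will enter discovery, and those with discordant outcomes will remain reserve targets.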